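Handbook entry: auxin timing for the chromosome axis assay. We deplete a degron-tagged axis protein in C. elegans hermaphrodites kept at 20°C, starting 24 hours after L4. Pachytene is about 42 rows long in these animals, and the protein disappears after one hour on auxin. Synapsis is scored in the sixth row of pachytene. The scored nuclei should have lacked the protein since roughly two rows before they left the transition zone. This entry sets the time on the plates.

The usual approach allows one hour for each row traveled. Its flaw is that nuclei slow down, to about 0.79 rows per hour from 20 rows before the end of pachytene and about 0.57 over the last 12. A path through those regions takes around 1.5 times as long as the rule predicts. This assay, however, ends at the sixth row of 42, well short of the slowdown, so use the usual rule.

1. Confirm the position in age-matched gonads at treatment onset and at dissection, because pachytene lengthens with age. Count back from where the rows narrow to two nuclei. The scoring row should lie about 36 or more rows from that point.

2. Count the path, since only the rows actually crossed affect the timing. Two transition zone rows plus six pachytene rows make eight.

3. Convert at one row per hour, which gives eight hours. Early nuclei move at roughly 1.2 rows per hour, so they may start a row or two earlier than intended. That is acceptable, because they will still lack the protein on entering pachytene.

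4. Add the one-hour depletion lag, because nuclei keep moving while the protein is being degraded. The total is nine hours on auxin.

5. Hold the plates at 20°C and dissect untreated controls alongside. The rates are approximate and apply to young hermaphrodites at this temperature without auxin.

6. If you change the sex, age or temperature, or suspect that depletion alters progression, check the speed. Photoconvert about three rows of Dendra2-tagged H2B with 405 nm light, image about 10 hours later, and divide the movement of the band's center by the elapsed time. Use at least five gonads and biological replicates.

For the standard assay, dissect at nine hours and score row six.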